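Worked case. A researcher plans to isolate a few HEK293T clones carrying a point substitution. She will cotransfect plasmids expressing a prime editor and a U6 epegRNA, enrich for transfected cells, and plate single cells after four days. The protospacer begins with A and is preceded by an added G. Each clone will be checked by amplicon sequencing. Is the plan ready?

Solution. Unwanted indels are the familiar hazard, but sequencing every clone will let her discard those that show them.

The 21-nucleotide spacer calls for a little more thought, since a modification that aids production may hinder function. When prime editors arrive ready-made in virus-like particles, an added G can reduce editing some three- to fivefold, and a 20-nucleotide spacer is preferred. The probable explanation is that a scarce guide loads less well, while the small dose decays without replacement.

Her cells, by contrast, contain plasmids, and will make fresh guide and editor for days. Under such sustained expression an added G is often tolerated, and it serves its usual purpose of helping U6 to initiate. The penalty in particles gives her no reason to redesign, particularly when she needs only a few clones. She should clone the guide as drawn and proceed with the transfection.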